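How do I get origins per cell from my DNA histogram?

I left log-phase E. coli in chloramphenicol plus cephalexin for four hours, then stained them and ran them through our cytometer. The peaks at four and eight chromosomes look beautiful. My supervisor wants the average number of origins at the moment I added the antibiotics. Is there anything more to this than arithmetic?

Most people would average the chromosome numbers, weighted by cell fraction, but here that gives an upper bound, possibly a quarter too high. Chloramphenicol stops translation almost instantly while letting initiation carry on longer than rifampicin does. The added rounds finish, so your peaks still look beautiful.

Redo it with rifampicin (300 µg/ml) plus cephalexin (36 µg/ml) for about four hours, then take that weighted average. Experience varies among labs, so check by splitting one culture between the two drugs, both with cephalexin, and comparing means.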